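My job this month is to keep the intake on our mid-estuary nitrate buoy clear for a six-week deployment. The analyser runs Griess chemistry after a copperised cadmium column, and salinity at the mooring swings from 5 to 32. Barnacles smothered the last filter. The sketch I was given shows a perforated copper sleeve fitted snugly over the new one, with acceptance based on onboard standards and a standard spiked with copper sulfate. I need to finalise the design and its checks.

A quick sign-off would approve a buoy that could read 20–90% low with convincing tidal curves. Both proposed checks would miss it. The onboard standards bypass the sleeve, and copper sulfate supplies Cu(II), which cadmium systems tolerate. In estuarine water, thiols and chloride apparently preserve leached copper as Cu(I), the suspected destroyer of the diazonium intermediate. Nor can I argue from the column, whose coating should stay metallic because cadmium corrodes first.

I will specify a plastic sleeve and holder around a 0.45 µm polyethersulfone filter, with no copper alloys or paint nearby. We will book filter changes and let the fouling on site determine their spacing.

Any copper alternative must face replicate comparisons with plastic in fresh mooring water across our salinities, at realistic standing times, and in nitrate-spiked artificial seawater containing 8 mg/L glutathione. I will express bias as 100 × (sleeved/plastic − 1) percent and see whether it exceeds the scatter. On service trips, I will take matching bottles clear of the intake at different tidal stages.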